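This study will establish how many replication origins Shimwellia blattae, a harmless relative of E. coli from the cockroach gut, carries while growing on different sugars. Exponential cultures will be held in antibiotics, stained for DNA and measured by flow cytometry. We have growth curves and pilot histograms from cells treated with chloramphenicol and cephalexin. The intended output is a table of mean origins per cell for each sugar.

Most people would simply average the pilot chromosome counts. We will regard those as upper bounds, because in E. coli chloramphenicol permits further initiation after translation stops, adding perhaps a quarter without blurring the peaks.

Reported means will come from rifampicin plus cephalexin, starting at 300 and 36 µg/ml for four hours. We will verify that division stops and replication finishes in this species before averaging chromosomes per cell. Even E. coli findings are inconsistent, so we will split cultures between both treatments and measure the ratio of their means.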